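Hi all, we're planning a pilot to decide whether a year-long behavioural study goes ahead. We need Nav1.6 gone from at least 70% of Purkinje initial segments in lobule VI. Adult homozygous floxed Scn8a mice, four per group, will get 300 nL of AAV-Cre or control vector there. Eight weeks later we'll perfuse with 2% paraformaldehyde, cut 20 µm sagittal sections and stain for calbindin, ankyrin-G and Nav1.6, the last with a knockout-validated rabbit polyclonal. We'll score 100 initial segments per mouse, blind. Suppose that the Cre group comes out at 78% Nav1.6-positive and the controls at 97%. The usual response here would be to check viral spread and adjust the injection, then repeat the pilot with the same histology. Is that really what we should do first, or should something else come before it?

We have about a fifth of initial segments negative when we need 70%, and limited spread from 300 nL is a plausible reason. Before changing the injection, though, we should ask whether we could get the same result with good delivery.

Could the stain mislead us? Fixation can mask sodium channel epitopes, but ours is light and 97% of control segments are positive. A polyclonal might recognise another channel that replaces Nav1.6, but knockout validation makes that unlikely. Sectioning can cut off initial segments, but we identify them independently with ankyrin-G, and both groups are cut alike.

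What about Cre itself? Besides recombining loxP sites, it can be toxic at high levels. Calbindin and ankyrin-G also decide which cells enter our count, so if transduced cells died or lost those markers, we would fill our hundred with their untouched neighbours. We have no evidence of that, but more virus would make it worse.

Then there is ankyrin-G's biological job. It is our landmark, but it also anchors sodium channels and protects them from removal. Cre deletes the gene and leaves existing protein in place, and anchored channels in adult neurons can turn over slowly. Eight weeks sounds generous, but we have not measured clearance in these cells, and a segment with a fraction of its original Nav1.6 may still be scored positive. So 78% could mean that most cells never received Cre, or that many did and still retain detectable protein. The first calls for a different injection, the second for a longer wait. Our three stains cannot separate them, and a map of spread alone would not show what happened within transduced cells.

We should therefore first stain spare sections for Cre alongside the existing markers and measure Nav1.6 intensity in Cre-positive cells, their Cre-negative neighbours and controls, counting Purkinje cells per length of layer as we go to check for loss. If Cre-positive cells are few but blank, with density preserved, we adjust the injection. If they retain Nav1.6, we investigate slow clearance or failed recombination before reinjecting. We can be confident in that order, although the cause remains open.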